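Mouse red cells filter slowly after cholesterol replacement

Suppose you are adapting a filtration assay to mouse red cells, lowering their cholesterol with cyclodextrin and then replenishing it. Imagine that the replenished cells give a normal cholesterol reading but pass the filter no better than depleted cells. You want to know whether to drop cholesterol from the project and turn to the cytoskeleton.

Treat the rescue as incomplete until filterability and content have both returned to untreated levels. In human red cells, where this behavior is established, add-back can replace all the cholesterol yet leave the cholesterol-enriched rim domains absent and filtration poor. A normal total in mouse cells is therefore no ground for dropping cholesterol.

Use freshly collected blood, and take both measurements on untreated, depleted and replenished aliquots, along with one given a cyclodextrin–cholesterol mixture that preserves content. Keep pore size, cell concentration and driving pressure constant.

If the mixture aliquot is also slow, examine the reagent and your handling first. If it is normal, record that replenishment restored content without restoring filterability. Then try other add-back doses or durations, which may or may not help. Image live cells with a cholesterol probe as you go, counting rim and central domains separately, and filter every condition.

Adopt any regimen that normalizes both content and passage. If none does, report the rescue as unsuccessful and keep cholesterol among your candidates.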